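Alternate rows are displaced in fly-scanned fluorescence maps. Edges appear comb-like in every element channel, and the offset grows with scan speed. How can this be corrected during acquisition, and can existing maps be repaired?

This is almost certainly a timing lag in bidirectional scanning, and existing maps are usually repairable. Counts are assigned to positions slightly too early or late, so opposite rows shift in opposite directions. Their separation is twice the speed times the lag, so 5 ms at 1 mm/s gives 10 µm.

Scan a sharp edge at three speeds and plot the row offset in micrometers against speed, then apply the matching fix:

1. An offset proportional to speed indicates a fixed delay, equal to half the slope. Enter that as a lag correction or, better, trigger the detector directly from the stage encoder.
2. An offset remaining at zero speed suggests added backlash, which needs compensation or encoder-based positions. If it is always one or two pixels regardless of pixel size, check for a trigger indexing error.
3. An offset concentrated near row ends suggests acceleration or ringing. Add overscan so the stage reaches steady speed before counting.

If you cannot change the timing, scan every row in the same direction. This removes the comb at the cost of flyback time.

To repair existing maps, work on copies:

1. If encoder positions and timestamps were saved, correct for the delay and regrid the counts.
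2. Otherwise, choose a high-contrast channel, cross-correlate each odd row with the average of its two neighbors, and take the median offset.
3. Move odd and even rows by half that offset in opposite directions, which preserves true feature positions. Apply identical shifts to every element and to the live-time and incident-flux channels recorded with them.
4. Crop the ragged margins and check an edge in another channel. Estimate the offset again for each scan speed.

Subpixel interpolation smooths the image and alters its noise, so fit the spectra first and shift the resulting maps. Realignment cannot remove motion blur within a pixel, so rescan with finer pixels if small features remain unresolved.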